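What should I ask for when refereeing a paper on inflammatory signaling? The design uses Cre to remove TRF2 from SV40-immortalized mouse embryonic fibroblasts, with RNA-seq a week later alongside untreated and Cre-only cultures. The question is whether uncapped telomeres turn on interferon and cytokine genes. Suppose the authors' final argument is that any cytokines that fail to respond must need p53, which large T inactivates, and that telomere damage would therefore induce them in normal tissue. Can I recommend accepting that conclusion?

Not on that argument. When TRF2 is deleted in large T mouse fibroblasts, Cdkn1a is among the most strongly induced genes, the p53 target set goes up, and the cells stop proliferating. The targets presumably rise because the damage signal is intense enough to activate p53 even with large T present. The authors cannot infer a silent pathway from the way their line was made, and they may be explaining away a real negative result.

Their existing data can address this, so I would make the following requests.

1. Show that TRF2 was lost in the sequenced cultures. A week after induction is a suitable time to look, provided that the deletion worked.

2. Rank all expressed genes by their change after deletion and test for enrichment of the Hallmark p53 set. Make the comparison with both untreated and Cre-only cultures, since Cre can damage DNA by itself.

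3. Report Cdkn1a, Mdm2 and Gdf15 individually. Quantitative PCR in triplicate on the same RNA would also serve. This is the request to insist on, because the whole argument depends on these genes staying flat.

4. Revise the interpretation to match. If the targets rise together, the authors must drop both the description of the cells as p53-null and the claim that large T accounts for the missing cytokines. If the targets do not rise, questions about what p53 contributes belong in primary cells.

5. Support any central claim about normal tissue directly. Responsive targets do not demonstrate full p53 activity, so a cytokine that needs a stronger response could still be missed. Repeating the deletion in nonimmortalized cells or tissue is one practical way to see whether the negative result holds.

Recommend revision, and make the p53 target analysis a condition of acceptance.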